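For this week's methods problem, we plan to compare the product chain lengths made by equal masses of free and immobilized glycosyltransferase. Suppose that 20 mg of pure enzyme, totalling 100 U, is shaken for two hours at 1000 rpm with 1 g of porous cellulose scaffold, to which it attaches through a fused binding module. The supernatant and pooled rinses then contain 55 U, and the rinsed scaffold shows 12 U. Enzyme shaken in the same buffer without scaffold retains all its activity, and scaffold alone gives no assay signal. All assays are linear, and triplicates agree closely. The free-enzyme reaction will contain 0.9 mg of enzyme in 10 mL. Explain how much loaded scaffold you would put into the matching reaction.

I need 0.9 mg of enzyme on the scaffold. The starting material has 5 U/mg, and 45 U is missing from the liquid, which suggests 9 mg bound per gram and therefore 100 mg of scaffold. But that converts lost activity into bound mass, so I should check where the molecules could have gone.

The 55 U in the liquid accounts for 11 mg of active enzyme. The 12 U on the scaffold accounts for 2.4 mg if binding leaves specific activity unchanged. That leaves 6.6 mg unseen. It could be bound but slowed by orientation or diffusion through pores. It could equally be inactive protein that went out with the supernatant and rinses.

Does the shaking control exclude that second possibility? It shows that the enzyme tolerates the buffer, vessel and agitation. However, it lacks a gram of solid colliding and rubbing at 1000 rpm for two hours. Enzyme could unfold at those surfaces and come off again, and an activity assay would count it as bound. I don't know that this happened, but nothing given rules it out.

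The scaffold blank removes background as an explanation, and linear assays with close triplicates dispose of saturation and noise. None of them locates inactive protein. Nor can I just use the 12 U, since that assumes bound enzyme works at full speed.

So the loading plausibly lies between 2.4 and 9 mg per gram, and the amount I need lies between 375 and 100 mg. Choosing 100 mg could supply barely a quarter of the intended enzyme. Because the ratio of enzyme to substrate and the extent of conversion can change chain length, I could mistake underdosing for an effect of immobilization.

I am confident that these numbers do not fix the dose. I would measure bound protein directly, by amino acid analysis of a weighed, hydrolysed portion of rinsed scaffold, then add 0.9 divided by that loading in mg per gram to the 10 mL reaction. That gives 0.1 g only if the loading really proves to be 9.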